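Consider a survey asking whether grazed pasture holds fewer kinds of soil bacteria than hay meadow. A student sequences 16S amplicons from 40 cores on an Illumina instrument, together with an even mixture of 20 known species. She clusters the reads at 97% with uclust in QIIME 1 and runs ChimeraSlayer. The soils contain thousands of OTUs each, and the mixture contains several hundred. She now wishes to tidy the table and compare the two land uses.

A hasty analysis would understate soil richness, and might erase a real difference, by raising the abundance cutoff until the mixture showed 20 OTUs. Its members are all abundant and withstand such treatment, but many genuine soil bacteria are rare.

Begin gently instead. Remove PhiX and other non-16S reads before clustering, then discard OTUs with only one or two reads overall and those below 0.005% of all reads. That figure is a convention, so tabulate the OTUs retained in every core at cutoffs on either side, with land use concealed. Lower it if credible, locally abundant OTUs vanish.

Next, confirm that all 20 species were recovered, and align segments of the surplus sequences to their references. Mosaics indicate chimeras, while matches to the soil libraries suggest contamination. A persistent several-fold excess calls for tracing contamination and reprocessing everything. Uclust can leave hundreds of spurious OTUs, whereas UPARSE, mothur and denoisers usually leave far fewer.

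Finally, rarefy to equal depth and check that any difference persists across cutoffs, treating richness as relative.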